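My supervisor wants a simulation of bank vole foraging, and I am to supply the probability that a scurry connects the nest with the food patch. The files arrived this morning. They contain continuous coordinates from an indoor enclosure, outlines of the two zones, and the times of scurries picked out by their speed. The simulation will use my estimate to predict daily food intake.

These scurries may be just the quick middles of longer journeys. If I read zones from them alone, I will miss slow departures and arrivals, and my simulated voles will commute too little. I will therefore include a second of coordinates on each side, reclassify each event as nest, food, both or neither, and use the fraction touching both. I will report the unextended fraction too. Since that margin is unproven here, I will check it against footage and rerun the simulation with it halved and doubled.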